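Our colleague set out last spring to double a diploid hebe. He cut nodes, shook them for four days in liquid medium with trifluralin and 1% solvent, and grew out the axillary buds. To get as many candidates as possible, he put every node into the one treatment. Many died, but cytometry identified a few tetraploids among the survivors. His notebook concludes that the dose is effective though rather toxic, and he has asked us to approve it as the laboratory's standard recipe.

Review: Neither "effective" nor "toxic" follows from this run. Days of agitation in solvent-containing liquid can kill explants, and can also leave some survivors tetraploid or mixoploid with no antimitotic present. Starting from diploid axillary buds does not exclude this. With so few tetraploids, trifluralin might account for all of them, some or none. The notebook should say that polyploids were obtained and that the drug's share is unresolved.

Approval should wait for a repeat with these changes.

1. Above all, shake a parallel set of the same hebe in 1% solvent without trifluralin for the same four days, subculture it on the same schedule, and carry it through to cytometry. Sample the untreated stock for mixoploidy as well.
2. Make that set as large as each treatment. Allowing for losses, aim for about 60 screened shoots, since zero polyploids among n puts the 95% ceiling near 3/n, here 5%.
3. Analyse a single shoot from every survivor under one protocol, distinguishing tetraploids from mixoploids and octoploids.
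4. Express tetraploid yield against both nodes cut and nodes surviving. Report treated minus control with a confidence interval, using Fisher's exact test for these sparse counts. Judge toxicity by the corresponding difference in deaths.
5. Use a range of trifluralin concentrations. Increasing yield would support the drug's role, as would a level response far above the control.

A solid-medium arm is also worth including. Ten weeks on 5 µM trifluralin with about 0.04% solvent is a starting point, though it may not transfer to hebe. We should adopt whichever recipe most exceeds its own control.

No standard deduction can rescue the first run, because drug-free doubling is sparsely documented and may not occur in every species. If he only wants breeding plants, however, he can use his tetraploids once they prove stable.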